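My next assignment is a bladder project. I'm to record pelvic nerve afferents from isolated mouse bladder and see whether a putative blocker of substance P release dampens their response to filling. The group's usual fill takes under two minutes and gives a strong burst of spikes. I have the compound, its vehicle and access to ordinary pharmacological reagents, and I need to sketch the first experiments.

That burst doesn't tell me whether substance P is involved. Healthy mouse colon makes the point: a 100-second ramp to 80 mmHg drives vigorous firing that neither aprepitant nor cromolyn detectably reduces. Fill the colon at 1 mL/h to 120 mmHg, and each drug lowers the overall response by around a third.

That isn't established for bladder, so I'll check our stimulus before spending any compound. I'll compare the NK1 blocker aprepitant with vehicle, in separate preparations, on our usual fill and on a slow fill to high pressure. The colon concentration is 10 µM. My second protocol needs to be both longer and higher, because either feature could explain the difference in colon.

If aprepitant inhibits on the usual fill, that fill can detect NK1-dependent firing. If it inhibits on neither, a blank result with my compound would mean little. If it inhibits only on the slow fill, our routine misses that component, and I'll move the compound test to the slow fill, alongside vehicle and aprepitant.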